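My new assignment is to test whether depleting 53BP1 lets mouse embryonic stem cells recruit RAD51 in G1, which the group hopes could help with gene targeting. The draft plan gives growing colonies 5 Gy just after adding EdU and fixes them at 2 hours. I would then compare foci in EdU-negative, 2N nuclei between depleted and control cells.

These cells divide quickly, so my "G1" nuclei could be daughters of cells irradiated in G2 or mitosis, which EdU would miss. Depletion might even change how many get through. For both cell populations, I will run sham and irradiated dishes with vehicle or nocodazole, titrated to stop division and present from an hour before irradiation until fixation. After excluding mitotic and 4N cells, I will subtract each matching sham. Only a response that persists under the block supports G1 recruitment. One that disappears was probably inherited, provided S/G2 cells still form foci in the drug.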